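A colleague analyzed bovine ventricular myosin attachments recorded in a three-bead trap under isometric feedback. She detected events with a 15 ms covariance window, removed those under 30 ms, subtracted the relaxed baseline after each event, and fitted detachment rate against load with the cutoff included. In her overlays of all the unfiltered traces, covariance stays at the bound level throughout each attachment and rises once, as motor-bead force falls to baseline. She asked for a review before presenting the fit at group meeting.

A myosin that is still attached under load keeps the motor bead's force away from baseline, whatever the covariance does. That makes force a useful check in feedback recordings, where a fleeting covariance rise can pass for detachment. When such a rise opens a gap shorter than two windows and the force does not return to baseline, the pieces on either side should be reunited before any are discarded or measured. Otherwise, lifetimes come out short and the earlier pieces' forces are pulled toward zero.

Her overlays settle the question. Covariance never rises partway through an attachment, and every ending coincides with the load relaxing. Because she plotted the traces before filtering, the duration cutoff cannot have hidden any fragments. These recordings contain no interruptions to repair, and a merging step would add nothing.

The rest of her procedure is sound. Her 30 ms dead time is twice the window, her fit allows for it, and her baselines come from unloaded actin. She should present the fit as it is.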